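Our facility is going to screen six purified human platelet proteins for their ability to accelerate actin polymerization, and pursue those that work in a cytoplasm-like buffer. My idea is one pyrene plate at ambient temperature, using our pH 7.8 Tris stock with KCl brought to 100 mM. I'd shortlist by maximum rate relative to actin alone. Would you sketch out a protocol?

Run the 100 mM KCl plate at 37 °C and pH 7.0 before you reject anything. A screen that changes only the salt would miss activated talin and vinculin, which do not nucleate in your proposed conditions but strongly stimulate polymerization at the same salt in the warmer, neutral buffer. That recovery hasn't been established for other actin regulators, so these plates will be the check for your candidates.

Use 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT in 5 mM Tris. Bring it to pH 7.0 while it is at 37 °C, or warming will pull the pH below your target.

Add a control plate in 25 mM KCl at 20 °C and pH 7.8 to see which preparations have activity there. Give both plates their own actin-only wells, as actin assembles faster in the warm condition, and compare maximum rates within plates.

For proteins negative on both, check the preparation and activation state. List those positive only on the control plate as detected only in low salt, and shortlist those that stimulate on the warm plate.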